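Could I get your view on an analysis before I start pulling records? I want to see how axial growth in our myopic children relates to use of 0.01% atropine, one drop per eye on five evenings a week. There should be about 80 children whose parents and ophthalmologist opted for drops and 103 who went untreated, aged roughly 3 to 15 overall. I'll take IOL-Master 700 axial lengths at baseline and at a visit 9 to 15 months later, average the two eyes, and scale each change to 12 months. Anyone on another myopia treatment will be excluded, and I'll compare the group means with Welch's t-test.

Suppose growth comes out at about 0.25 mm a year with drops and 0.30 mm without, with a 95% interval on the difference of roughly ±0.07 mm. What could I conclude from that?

Let's put the sizes side by side. We have an apparent slowing of 0.05 mm a year, about 17%, with an interval running from 0.02 mm faster to 0.12 mm slower. Biometer error is roughly 0.01 to 0.02 mm per child and largely averages away, while scaling 9 to 15 months to a year should add little bias if visit timing is similar.

Now we put age beside that. As rough figures, a myopic seven-year-old's eye might grow 0.4 to 0.5 mm a year and a thirteen-year-old's 0.15 to 0.2 mm. That gives us a decline of around 0.04 mm in annual growth per year of age. A gap of only one to two years between the groups could therefore create our whole difference, or hide an equally large benefit. With ages spanning 3 to 15 and treatment chosen by families and clinicians, such a gap is quite plausible. Welch's test accommodates unequal variances, but its interval includes none of this bias.

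We also have to ask why drops were chosen. Younger children and faster progressors are often the ones treated, which would make atropine look weaker. If our treated children would otherwise have grown 0.37 mm, the real benefit would be 0.12 mm. If they were older and headed for 0.25 mm anyway, it would be zero. Masking seems likelier, but we need the records to tell.

So we could conclude only that treated children grew slightly less on average, with no clear difference established. We couldn't say that the drops are ineffective, or treat 0.12 mm as the upper limit of their benefit. Before pulling records, let's make the main analysis a regression of annual growth on treatment, age modelled as a curve, baseline refraction and axial length, adding prior progression where available. We should restrict it to ages represented in both groups and report the adjusted association, keeping Welch's comparison as descriptive.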